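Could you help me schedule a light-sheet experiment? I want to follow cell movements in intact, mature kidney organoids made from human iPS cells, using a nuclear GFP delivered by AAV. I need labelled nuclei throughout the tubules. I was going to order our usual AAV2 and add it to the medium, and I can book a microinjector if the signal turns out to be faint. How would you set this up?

Order a small lot of AAV6, and hold off on the injector. In kidney organoids of this kind, expect AAV6 in the medium to give widespread fluorescence within three days, AAV2 a faint signal and AAV9 nothing visible. Even on exposed epithelial outgrowths, AAV2 reaches only about one cell in ten, whereas AAV6 reaches nearly all. Access is therefore not the whole problem, and if the difference lies in receptor use, a needle would do little to overcome it.

Suspend the organoids whole, one per well, in a low-adhesion 96-well plate. Estimate cell number from a spare organoid, add 100,000 vector genomes per cell, and image at 72 hours. These conditions work, though you may be able to improve on them.

Your differentiation protocol could change the ranking, so give a few organoids AAV2 with the same cassette and dose, leave a few untreated, and look again at about a week. Section and co-stain some to check that deep tubules are labelled. Provided AAV6 comes out ahead and the tissue stays healthy, book the light-sheet sessions with AAV6.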